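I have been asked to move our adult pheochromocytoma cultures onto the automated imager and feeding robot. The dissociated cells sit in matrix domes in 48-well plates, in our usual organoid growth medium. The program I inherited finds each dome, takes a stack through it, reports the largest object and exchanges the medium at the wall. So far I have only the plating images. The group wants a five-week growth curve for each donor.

What would that program actually follow? Cells from these tumours can leave the matrix and form organoids outside it from around two weeks. Those remaining inside form a web that contracts into a dense cluster at about four weeks. My largest object would probably be that cluster, while the organoids could lie beyond the picture and under the robot's tip.

I therefore need weekly 4× tiles from wall to wall, covering the floor and the dome's depth, with the original outline overlaid. If the plating images show only domes, I should retake them now. I will fix one size threshold for all donors, exclude plated aggregates, and record outside organoids, inside organoid-like structures and dense clusters separately. The curves will show organoids per viable cell plated, by location, without the clusters.

I will feed by hand from a clear spot and inspect what I remove. At harvest, I will collect the medium and floor rinse before dissolving the matrix. This pattern is thinly documented and may differ in our plates, so my scans must justify any later cropping.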